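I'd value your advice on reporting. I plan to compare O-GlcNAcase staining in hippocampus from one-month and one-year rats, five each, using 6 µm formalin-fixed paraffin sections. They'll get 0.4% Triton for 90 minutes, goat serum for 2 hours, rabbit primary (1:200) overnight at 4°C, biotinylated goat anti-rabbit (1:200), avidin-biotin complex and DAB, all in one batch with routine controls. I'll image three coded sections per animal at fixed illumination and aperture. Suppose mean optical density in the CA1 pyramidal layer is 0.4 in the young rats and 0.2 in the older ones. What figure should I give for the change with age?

Going from 0.4 to 0.2 is a halving, and optical density is the right scale for that comparison. One staining batch, equal section thickness and fixed imaging make the groups comparable, and coding protects your choice of fields.

With avidin-biotin detection and DAB, I do wonder how much colour could come from endogenous biotin, peroxidase or sticky secondary. But to create this difference, background would have to be a full 0.2 higher in the young pyramidal layer, as much as the entire signal in the older rats. That is a lot for paraffin-processed hippocampus. Goat serum limits binding of the goat secondary, residual peroxidase is mostly in recognisable red cells, and accessible biotin is usually modest in tissue prepared this way. Staining that strong would also be obvious in the no-primary section among your routine controls. A small shared background would work in the other direction: subtracting an illustrative 0.02 from both gives 0.38 and 0.18, a fall of 53%. So that doesn't change my reading.

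For the uncertainty, I'd average the three sections within each rat, plot the five animal values per age, and calculate the confidence interval from those. The two means alone can't supply that interval. I'd also name the measurement as immunoreactivity, since amplified DAB staining isn't calibrated to enzyme concentration, and give the actual ages, since a one-month rat is still a juvenile.

The figure to give is a 50% decrease: "O-GlcNAcase immunoreactivity in the CA1 pyramidal layer, measured as mean optical density, was 50% lower at one year than at one month (0.2 versus 0.4; five rats per group)."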